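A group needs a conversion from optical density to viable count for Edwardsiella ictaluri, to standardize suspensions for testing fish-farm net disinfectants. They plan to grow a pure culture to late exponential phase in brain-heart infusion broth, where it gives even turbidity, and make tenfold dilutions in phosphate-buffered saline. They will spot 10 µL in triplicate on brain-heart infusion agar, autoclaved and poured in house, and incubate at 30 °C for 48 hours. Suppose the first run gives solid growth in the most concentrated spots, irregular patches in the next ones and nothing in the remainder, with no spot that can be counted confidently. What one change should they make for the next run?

Solid growth followed by patches and then nothing looks at first like a missed counting window, for which the usual remedy is finer dilutions or spreading over a larger area.

Yet if they did that carefully and still had nothing to count, the reason would already be visible in this run. When cells grow independently, a spot crowded with a few hundred colonies should be followed by one with a few tens, and then one with a few. Tenfold steps should not jump from uncountable to empty across triplicates. The pattern suggests that cells grow when crowded and fail when alone.

Slow growth is worth considering with this species, but 48 hours at 30 °C should normally give at least small colonies. Wet agar or motility could merge colonies, but would not erase them from later spots. Clumping fits poorly with an evenly turbid culture, and a brief spell in buffered saline should not kill healthy exponential-phase cells. A pipetting error could create a sudden cutoff, but explains the irregular patches less well.

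That leaves the plates as the main suspect. Autoclaving rich medium with agar, and later exposing it to light and air, can generate peroxide. A dense spot has enough collective catalase to clear it, an intermediate spot survives in patches, and isolated cells die. Good growth in broth does not argue against this, because a broth inoculum shares that protection too. Finer dilutions might then produce a countable spot that badly underestimates the number of bacteria in their disinfectant tests.

The one change I would make is to supplement the agar with a peroxide scavenger, adding filter-sterilized sodium pyruvate to 0.1% after autoclaving and cooling. As a check, they should spot the same dilution series on unsupplemented plates from that batch. I expect discrete colonies to appear further down the series with pyruvate. I am fairly confident that recovery depends on cell density, and moderately confident that peroxide is the cause.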